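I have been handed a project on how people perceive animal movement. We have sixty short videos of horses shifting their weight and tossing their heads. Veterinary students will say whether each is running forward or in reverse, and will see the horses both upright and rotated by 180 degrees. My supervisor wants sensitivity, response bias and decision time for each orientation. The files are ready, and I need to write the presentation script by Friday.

Each answer will come from a student's feeling that something looks wrong, and I am supplying two reasons for that feeling. If I shuffle all the videos, an upside-down horse may attract "reverse" just by contrast with the upright ones. Constant flipping could also slow the inverted trials. I might end up measuring my own script.

So I will give each orientation its own block, with a pause between them, and half the students will start upside down. Both blocks get the same videos, half forward and half reversed in random order, with answers taken after playback.

From each student's "forward" rates for forward videos (H) and reversed videos (F), I will get d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2 per orientation, z being the inverse cumulative normal. I will compare these and log response times, checking for order effects. A true sensitivity gap should remain.

I am borrowing from thin evidence on human faces. Confirming it for horses would mean randomizing students to equally long shuffled and blocked sessions and comparing the orientation effects.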